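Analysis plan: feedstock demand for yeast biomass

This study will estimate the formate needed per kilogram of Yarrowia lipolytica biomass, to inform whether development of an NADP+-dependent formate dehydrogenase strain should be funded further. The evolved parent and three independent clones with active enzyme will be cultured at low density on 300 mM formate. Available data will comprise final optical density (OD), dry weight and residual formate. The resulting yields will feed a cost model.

Estimate yields both with and without antioxidant protection before assigning the enzyme any economic value. In this lineage, oxidative stress suppresses its growth benefit, which amounts to roughly a doubling of final OD once the cells are protected. A model built on unprotected cultures could value a useful enzyme at zero.

Cultures. Each strain will be replicated with 10 mg/L butylated hydroxytoluene (BHT) and with solvent alone. BHT will be dispersed by vortexing from a 10 g/L acetone stock, and all cultures will contain 0.1% acetone.

Primary contrast. The enzyme will be credited with a hidden benefit when clones outgrow the parent in BHT and the clone-to-parent OD ratio increases with BHT beyond replicate error. Equal improvement will be credited to general stress relief.

Supporting assay. Published effects of NADPH enhancement on reactive oxygen species (ROS) conflict between labs, so all groups will be assayed directly. Cells will receive 20 µM dichlorofluorescin diacetate for 30 minutes, and fluorescence (485/535 nm) will be expressed per OD. Glycerol plus formate will be used if biomass is insufficient. No mechanism will be inferred from this assay.

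Contingencies. If BHT produces neither better clone growth nor ROS clearly below the untreated parent's, we will substitute a six-hour preculture treatment with 10 µM menadione. If protection meets that ROS threshold but clones fail to exceed the protected parent, effort will shift to enzyme flux, ATP supply and assimilation.

Model input. Yield will be dry weight formed divided by formate consumed, and feedstock demand will be its reciprocal. OD gains will not stand in for yield. Extrapolation to dense culture will be marked as an assumption, as the benefit is not established there.

Decision. If clones are superior only under protection, we will recommend continued development with overexpression of SOD3 (superoxide dismutase) or GSR1 (glutathione reductase). We will reassay ROS in that combined strain and base the costing on its measured yield.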